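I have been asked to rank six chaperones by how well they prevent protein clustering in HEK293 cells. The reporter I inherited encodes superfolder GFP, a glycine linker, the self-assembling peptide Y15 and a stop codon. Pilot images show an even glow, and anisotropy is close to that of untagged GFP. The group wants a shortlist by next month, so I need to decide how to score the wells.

I should move Y15 to the N-terminus, or add HA after it, before ranking anything. This tag can assemble poorly as the last element of a protein, leaving my chaperones little to prevent. Evidence for the fix is narrow, so I'll compare both rebuilds with the original at matched expression, looking for roughly half the untagged anisotropy. I'll then score chaperones by anisotropy alongside images. Visible puncta seem to need the cargo's own oligomerization too, so a smooth cell, especially with a monomeric cargo, could still be full of small clusters.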